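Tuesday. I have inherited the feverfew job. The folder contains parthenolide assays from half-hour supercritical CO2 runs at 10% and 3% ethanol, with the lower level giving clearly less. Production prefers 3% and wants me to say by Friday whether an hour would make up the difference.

I can't borrow the 10% plateau for this prediction, because 3% may level off lower. It could also keep climbing and nearly catch up. Reports go both ways, so I must check our material. I'll collect fractions for at least an hour at both levels, plot cumulative mg/g against solvent used per gram, and fit separate plateaus. Then I'll multiply the half-hour yield ratio by the 3% run's own gain, Y(60)/Y(30). If that curve is already flat, I expect only about a tenth more product. Otherwise, its late fractions will give me the gain.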